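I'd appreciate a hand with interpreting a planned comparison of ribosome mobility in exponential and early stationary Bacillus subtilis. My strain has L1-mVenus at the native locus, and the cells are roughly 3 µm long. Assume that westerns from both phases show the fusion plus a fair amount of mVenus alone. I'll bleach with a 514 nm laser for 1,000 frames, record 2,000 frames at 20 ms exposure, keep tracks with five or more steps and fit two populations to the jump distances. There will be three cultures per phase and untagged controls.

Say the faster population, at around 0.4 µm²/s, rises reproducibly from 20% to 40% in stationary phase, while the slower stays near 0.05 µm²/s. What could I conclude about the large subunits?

The free mVenus on your westerns could only inflate the faster population if it produced comparable tracks. It diffuses at roughly 5–10 µm²/s, moving about 0.6–0.9 µm per 20 ms exposure, so it smears into background and will rarely survive your five-step filter. Even cell confinement wouldn't make it resemble 0.4 µm²/s. That value suits free 50S subunits, while 0.05 µm²/s suits ribosomes engaged on mRNA.

You can conclude that the mobile share of tracked large subunits doubles, from about 20% to 40%, in early stationary phase, consistent with more subunits being free and fewer engaged in translation.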